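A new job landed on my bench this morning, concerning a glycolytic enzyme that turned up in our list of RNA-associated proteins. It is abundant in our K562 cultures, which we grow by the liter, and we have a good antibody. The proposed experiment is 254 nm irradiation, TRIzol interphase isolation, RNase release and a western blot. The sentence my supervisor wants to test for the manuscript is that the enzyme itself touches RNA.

Should I be using formaldehyde here? At 0.1% for 10 minutes, it brings down much more protein than UV, which matters when someone is searching broadly with few cells or feeding a second enrichment. I have one abundant target and all the cells I need.

What settles it is the claim that the enzyme itself touches RNA. Formaldehyde could retain it through a neighboring protein, so a stronger band would leave that claim untested. UV requires essentially direct contact, which makes the proposed experiment the right one.

I will irradiate at 400 mJ/cm², carry out three phase separations, digest the recovered interphase with RNase, separate once more, and blot the protein from the organic phase. Equal fractions of unirradiated and no-RNase preparations will run alongside it. I will use hnRNP C as the positive control and histone H3 and actin as negatives. A band that depends on both irradiation and RNase would support direct contact. A blank lane would be inconclusive, since some true binders crosslink poorly.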